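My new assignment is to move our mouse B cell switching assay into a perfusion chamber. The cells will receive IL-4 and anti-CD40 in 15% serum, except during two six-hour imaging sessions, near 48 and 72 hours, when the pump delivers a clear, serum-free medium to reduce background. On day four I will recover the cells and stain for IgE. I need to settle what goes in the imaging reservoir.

Most people would add the stimuli and 2-mercaptoethanol, then accept the medium if IgG1 looked normal. That would miss a selective loss of IgE, because perfusion also washes away the serum glucocorticoids that support it. I will put 100 ng/mL corticosterone in the reservoir for both sessions, which replaces the activity without extra protein. That dose is only a starting point, especially as tubing can absorb steroids. I will run chambers with and without it beside one perfused with serum throughout, and tune the dose until IgE matches that chamber.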